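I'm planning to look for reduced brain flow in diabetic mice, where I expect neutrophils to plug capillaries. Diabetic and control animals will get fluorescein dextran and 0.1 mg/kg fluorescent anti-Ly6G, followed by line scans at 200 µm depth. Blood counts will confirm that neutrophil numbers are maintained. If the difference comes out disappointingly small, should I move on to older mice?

Best answer. Most people would worry about depletion, but your blood counts cover that. What catches my eye is that you never observe the circulation without a reagent bound to the suspected culprit. Something given just to permit a recording can alter function while everything looks healthy. Urethane anaesthesia, for example, slows the spontaneous rhythm of degenerating retinas, by an unknown mechanism.

If your antibody frees stuck cells, diabetic mice stand to gain more flow than controls, and you might mistake a masked deficit for mild disease.

In amyloid mice, this low dose of anti-Ly6G can raise flow, with no detected rise in wild-types, probably through weaker adhesion. Results vary between labs, and in diabetes it's only a suspicion. Before changing age, scan fresh animals with dextran alone. Inject antibody or isotype control, and rescan the same vessels throughout your normal imaging period in both groups. Partial rescue should show as a larger antibody-specific rise in diabetics. Decide about older mice from the deficit before injection.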